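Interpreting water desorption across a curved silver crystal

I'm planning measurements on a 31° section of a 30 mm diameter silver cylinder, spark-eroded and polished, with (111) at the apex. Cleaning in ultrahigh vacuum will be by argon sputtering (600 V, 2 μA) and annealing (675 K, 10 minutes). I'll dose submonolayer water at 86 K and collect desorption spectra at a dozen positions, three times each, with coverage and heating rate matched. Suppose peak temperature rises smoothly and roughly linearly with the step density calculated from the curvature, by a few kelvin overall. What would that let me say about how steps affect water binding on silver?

I first want to know whether position really gives step density. With the apex centred, the section reaches about 15.5° either side, and silver's 0.236 nm step height gives terraces narrowing to roughly 0.9 nm. Could those steps bunch or facet? Clean silver near (111) generally forms arrays of single-atom steps that repel each other, and 675 K gives enough mobility to heal sputter damage. To undermine the trend, rearrangement would have to replace those arrays over much of the curve. I would expect that to tend to produce kinks or plateaus, and although smoothness is not proof, I see little reason to suspect it. LEED spot splitting along the curve would confirm the spacing.

Could a temperature gradient mimic a few kelvin? The arc is only about 8 mm long and silver conducts heat extremely well, so I would expect differences well below a kelvin at ordinary heating rates. Sampling a finite width blurs the angle by about 4° per millimetre, which rounds off the apex but preserves a linear trend elsewhere.

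Then I consider what the peak measures. Water binds weakly to silver and forms hydrogen-bonded clusters even below a monolayer, so desorption largely reflects escape from those clusters. For a peak at roughly 150 K and a barrier of roughly 45 kJ/mol, a 3 K shift means about 2%, or 1 kJ/mol, assuming an unchanged prefactor.

I would conclude that steps modestly stabilize adsorbed water on silver, with the effective desorption barrier rising roughly in proportion to step density, by around 1 kJ/mol across the range. That fits steps anchoring clusters whose binding is dominated by hydrogen bonds. I would present this as an average for the water layer, since it does not give a single molecule's binding energy at a step, and fit the two sides separately if they carry different step types.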